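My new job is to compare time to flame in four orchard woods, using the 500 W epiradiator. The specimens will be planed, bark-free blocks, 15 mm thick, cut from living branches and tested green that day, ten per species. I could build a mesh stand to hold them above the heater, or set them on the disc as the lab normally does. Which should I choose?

Timing anything under intense heating raises the possibility that it will be over before I've finished loading, which would flatten the differences. That happens to fine grass, which can flash on contact with this disc and needs mesh 1 cm above it, at 370–400 °C, to give delays of a few seconds.

But that requires a sample that reaches ignition temperature almost immediately. Mine are thick and full of water. Evaporation and conduction into the block will hold back the heated face for far longer than it takes me to set it down, so a stand would only lengthen an already measurable wait.

I'll use the disc, placing each block with the same face down and timing from contact to first flame.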